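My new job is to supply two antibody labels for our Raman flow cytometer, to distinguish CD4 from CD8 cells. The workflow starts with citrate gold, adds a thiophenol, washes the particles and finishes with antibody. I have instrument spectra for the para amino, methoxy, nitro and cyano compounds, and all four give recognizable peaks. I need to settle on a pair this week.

Most people would take the cleanest spectral pair, perhaps favouring polar groups for dispersibility. But my gold must keep its charge while thiol replaces citrate, and that calls for electron-withdrawing substituents. I will rank by Hammett σp first. Amino (−0.66) and methoxy (−0.27) invite aggregation despite being polar. Nitro (0.78) and cyano (0.66) lead, and their bands are distinct, so I choose them. Since this trend has narrow experimental support, I will compare colour and absorbance after washing against gold handled identically without reporter.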